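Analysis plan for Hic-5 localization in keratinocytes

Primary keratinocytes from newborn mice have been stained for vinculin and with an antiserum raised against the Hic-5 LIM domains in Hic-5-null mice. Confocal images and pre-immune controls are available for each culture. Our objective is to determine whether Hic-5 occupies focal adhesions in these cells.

Before scoring overlap, we will blot these keratinocytes beside smooth muscle for Hic-5, paxillin and leupaxin, using purified standards to compare amounts. Self-tolerance in the immunized mice does not guarantee specificity, and paxillin also occupies focal adhesions, so vinculin overlap cannot identify the antigen. We will then stain wild-type, Hic-5-null and verified paxillin-knockdown cells identically, assigning to Hic-5 only the signal lost in its knockout. If Hic-5 is scarce and a recognized paralog is abundant, we will report that the staining may well represent that paralog and make no Hic-5 localization claim.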